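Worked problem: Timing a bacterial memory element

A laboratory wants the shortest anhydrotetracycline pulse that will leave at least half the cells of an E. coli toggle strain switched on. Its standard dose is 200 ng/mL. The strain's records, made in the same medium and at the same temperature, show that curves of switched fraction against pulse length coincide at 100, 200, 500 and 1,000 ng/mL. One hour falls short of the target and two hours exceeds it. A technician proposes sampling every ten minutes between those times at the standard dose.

The proposal is sound. Varying time alone overestimates a minimum when the chosen dose, though adequate for continuous induction, is too low to give the fastest switching. Where that possibility is untested, concentration and duration must be varied together. Here the records describe the response to pulses across a tenfold range, and the standard dose lies on the plateau. More inducer would not be expected to save time, so the remaining work is to locate the boundary.

1. Grow replicate cultures under the conditions used for the records. Reserve an uninduced portion of each, and prepare a control strain that lacks the feedback repressor.

2. Add anhydrotetracycline to 200 ng/mL. Withdraw samples at ten-minute intervals from 60 to 120 minutes.

3. Wash each sample twice without delay, since slow handling lengthens the true exposure. Grow the cells in inducer-free medium for several doublings, using the same recovery period throughout.

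4. Confirm that the pulsed control has returned to the off state. Continued fluorescence would suggest that residual inducer or stable reporter is being counted as memory, and would call for better washing or longer recovery.

5. Measure individual cells and set the positive threshold from the uninduced portion. Calculate the switched fraction as the number of cells above that threshold divided by the total counted. Cells need not be as bright as a continuously induced culture to qualify.

6. Select the shortest exposure at which the replicates reach one half. The true boundary lies between this sample and the preceding one.

7. Maintain switched cells under the intended conditions of use to verify that the state lasts long enough.

The result is reported as a duration at 200 ng/mL, accompanied by the switched fraction and the time since washout. Citing the existing dose records justifies treating it as the strain's minimum under these growth conditions.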